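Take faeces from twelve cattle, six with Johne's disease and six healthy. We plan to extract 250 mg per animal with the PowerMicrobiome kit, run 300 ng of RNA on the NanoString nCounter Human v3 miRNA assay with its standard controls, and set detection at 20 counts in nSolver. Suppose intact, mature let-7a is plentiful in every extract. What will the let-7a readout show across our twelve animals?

Let's list what separates our samples from the human RNA this assay expects. First comes species. The assay ligates a tag to each mature microRNA and then hybridises probes, so a changed sequence or end could lose us signal. But mature let-7a is identical in cattle and humans. That concern applies to less conserved microRNAs on the panel, and we can cross it off here.

Next comes the matrix. Faecal inhibitors could impair ligation, and the hybridisation controls would not reveal that. However, PowerMicrobiome includes inhibitor removal, the ligation controls test this step, and we would need near-total failure to push a plentiful target below 20 counts. That is unlikely.

Finally, we ask what equal loading cancels. Our 300 ng will be largely microbial RNA, and the host fraction may vary between animals, particularly with diarrhoea or mucosal shedding. The synthetic controls won't correct for that, and the human housekeeping probes are poor references for bovine faeces. This could shift relative counts appreciably, but we have already supposed that let-7a is plentiful in every extract, so it doesn't threaten detection.

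We should therefore see let-7a well above 20 counts in all twelve animals, healthy and diseased alike, and that will be real bovine let-7a signal. Counts will vary between animals, but nothing given predicts a Johne's difference, and any we find would need checking against overall host microRNA content.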